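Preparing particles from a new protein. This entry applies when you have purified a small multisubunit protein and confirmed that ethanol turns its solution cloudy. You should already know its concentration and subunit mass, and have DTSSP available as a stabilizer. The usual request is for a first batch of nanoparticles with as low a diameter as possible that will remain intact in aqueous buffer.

Keep DTSSP out until the particles have been formed, collected and redispersed. Adding it early seems a way to catch them small, but diameter can climb with the dose.

1. Pump 4 mL of absolute ethanol into 1 mL of 3 mg/mL protein in PBS (1 mL/min, 600 rpm, room temperature). Without crosslinker, passing contacts cannot be locked in.
2. Spin for 15 minutes at 15,000 × g so that you can discard the ethanol.
3. Sonicate into 1 mL of amine-free buffer, because free amines consume DTSSP.
4. Stir with 5 mM DTSSP at 4 °C for an hour to fix the finished particles.
5. Stop the reaction with 30 mM Tris, pH 7.4, for 15 minutes.
6. Remove spent reagent by spinning at 20,000 × g (30 minutes, 4 °C), then sonicate into fresh buffer.
7. Record size and recovery, since this advice derives from just one protein. Should your cores redissolve, use the minimum early dose that holds them together.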